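Detergent partitioning is meant to reveal whether a protein carries a lipid anchor, which pulls it out of water into a detergent layer. Aggregated proteins partly stay behind despite having anchors, probably because the lipid lies inside the clump. In general, a test that works on free molecules may overlook the same molecules when they are packed together.

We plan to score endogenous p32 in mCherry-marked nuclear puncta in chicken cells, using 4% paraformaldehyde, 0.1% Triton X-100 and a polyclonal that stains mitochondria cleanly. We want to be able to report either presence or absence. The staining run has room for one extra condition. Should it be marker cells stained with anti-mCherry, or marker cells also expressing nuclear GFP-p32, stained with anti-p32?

Match the parts before choosing.

| Anchor test | Immunostaining |
|---|---|
| Lipid anchor | p32 epitopes |
| Detergent | Anti-p32 antibody |
| Aggregate | Punctum |
| "Unanchored" | "Not recruited" |

The expected error is a false negative. A p32 antibody can indeed detect nucleoplasmic protein and cytoplasmic clumps while missing nuclear puncta, although it is unknown whether epitopes are covered or antibody is kept out. Anti-mCherry addresses only the latter. Unfolding the sample, which helps the anchor test, would risk destroying the structures we want to see.

**Choose the second condition.** It tests the same antibody where its target is known to be. Use N-terminal GFP on p32 lacking about 75 initial residues, so that it avoids mitochondria, and a far-red secondary. Confirm that diffuse fusion stains, then find marked puncta by their GFP. Matching antibody enrichment makes an endogenous negative interpretable. If the puncta are green but unstained, or never turn green, recruitment remains undetermined.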